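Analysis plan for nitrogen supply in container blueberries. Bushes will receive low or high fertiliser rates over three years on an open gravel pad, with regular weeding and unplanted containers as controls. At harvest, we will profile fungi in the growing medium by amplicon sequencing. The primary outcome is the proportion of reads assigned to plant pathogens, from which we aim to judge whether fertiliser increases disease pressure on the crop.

Because one parasite of incidental moss could create or conceal an effect, we will identify hosts before proposing mechanisms. Weeding leaves moss, and a fungus's absence from controls does not establish that it infects blueberry.

We will partition the treatment difference by variant, verify the main contributors' hosts, and report models with and without the dominant variant and specialists on other plants. Conclusions about the crop will require a response among plausible blueberry pathogens. As moss involvement is sparsely documented, we will also record its cover and test its tissue.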